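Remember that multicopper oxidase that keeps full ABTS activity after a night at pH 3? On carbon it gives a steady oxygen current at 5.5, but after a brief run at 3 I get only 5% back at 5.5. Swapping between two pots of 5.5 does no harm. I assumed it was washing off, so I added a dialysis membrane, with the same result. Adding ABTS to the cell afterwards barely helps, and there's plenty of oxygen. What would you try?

My best bet is that the enzyme changes structure irreversibly on the carbon at pH 3. Acid changes its charge, so a protein that survives in solution can still distort against a surface and stay there, inactive. The membrane result argues against washing off, and ABTS should have rescued active enzyme that had merely lost electrical contact.

First, measure a fresh film at 5.5, dip it in your pH 3 buffer at open circuit for the usual run time, and remeasure at 5.5. That helps separate three possibilities:

- If the dip alone kills it, distortion is likely, though unproven. A shifted amide I band in surface infrared would support it, but can also reflect reorientation. Keep the enzyme off bare carbon by trapping it behind your membrane over a hydrophilic layer, such as mercaptohexanol on gold, and check with ABTS. For direct transfer, try carbon grafted with aminobenzoic acid and couple the enzyme using EDC/NHS. Even hydrophilic coatings can inactivate proteins in acid, so repeat the dip test on each.
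- If it dies only under applied potential, the reduced or cycling enzyme is probably acid-sensitive, perhaps through copper loss. Your overnight test only covered the resting enzyme. Shorten the runs and stay near the top of the catalytic wave.
- If your acid buffer contains chloride, it could contribute in either case. Halides inhibit more strongly in acid and can leave some of these enzymes in a persistent resting state. Use citrate-phosphate made without HCl and a sulfate bridge on the reference. Also sweep a dead film down to about 0 V versus Ag/AgCl at 5.5, since recovery would point to a resting state.

When you test with ABTS, use about 0.5 mM and hold near 0.3 V versus Ag/AgCl, so that any oxidised mediator is readily reduced. Run an untreated film alongside to show what a live one should give.

If a gentler surface doesn't help, collect the pH 3 data with dissolved enzyme and a mediator. For a direct pH profile, work down in small steps with a fresh film for each acidic point, normalise to its initial current at 5.5, and extrapolate the decay back to the moment of transfer. Return each film to 5.5 afterwards. That surface's usable range ends where recovery falls below your constant-pH control.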